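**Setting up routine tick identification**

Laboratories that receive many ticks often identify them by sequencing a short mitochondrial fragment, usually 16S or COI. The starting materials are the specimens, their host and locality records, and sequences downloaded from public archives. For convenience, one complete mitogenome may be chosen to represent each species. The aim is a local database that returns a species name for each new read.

Audit the references before letting them name anything. With one record per species, a wrong label passes to every matching tick, while real members of the named species may go unassigned. Completeness offers no protection: mitogenome JN248424.2 is labelled *Ixodes ricinus*, yet its 16S region matches *I. acuminatus*. No identity threshold can reject such a perfect match.

Begin with coverage. Write down all species plausible for the hosts and region, including synonyms, and tabulate the references available for each marker. An unrepresented species cannot produce a competing hit. Obtain several independent sequences for each species, ideally from morphologically identified vouchers, and sequence your own where necessary.

Next, test the labels, which matters most. Extract the exact amplicon from every reference, align it with the queries, and infer a bootstrapped maximum-likelihood tree for each marker. Each record should fall among independently identified members of its species. Withhold any that falls within another species or far from its own until it is verified.

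Using only verified records, compute pairwise distance as the number of differing sites divided by the number compared. Choose cutoffs within the gap separating distances within species from distances between them.

For each query, look at all records bearing the top hit's name. One perfect match among otherwise distant records casts doubt on that match. Confirm the identification by morphology and a second marker. COI complements 16S, although both are mitochondrial, because it brings in different references. If host or morphology conflicts with a hit, investigate both the reference and possible contamination.

Assign a species where the evidence agrees, and otherwise keep the voucher under a provisional name. Divergent records may be real lineages, and hybrids or shared mitochondria call for nuclear markers. How often labels are wrong is uncertain, so finish by challenging the database with known specimens not used to build it.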